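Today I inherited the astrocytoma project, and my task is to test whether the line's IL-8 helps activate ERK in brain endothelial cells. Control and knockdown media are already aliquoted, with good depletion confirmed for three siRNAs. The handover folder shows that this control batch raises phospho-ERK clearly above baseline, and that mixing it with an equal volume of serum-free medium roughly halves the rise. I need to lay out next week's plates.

The natural first move is to put undiluted control and knockdown media side by side, and I see no reason to do otherwise. I would hesitate if the control signal stayed flat as the medium was thinned out. That would suggest a surplus of stimulus, in which case even a small remnant of IL-8 might conceal the knockdown, and I would need a weaker dose.

Here, half as much medium gives about half the rise. The cells are already sensitive to changes in dose at full strength, so further dilution would only cost me signal.

I will starve the endothelial cells, replace their medium completely with warmed, undiluted samples, and lyse at five minutes. Each plate gets unconditioned medium, control medium and all three knockdowns. I will also include knockdown medium topped up with recombinant IL-8 to the control level, plus control medium with a neutralising antibody. Independent batches will follow under the same culture conditions.

Since many factors feed into ERK, a partial decrease that reverses with added IL-8 would answer the question.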